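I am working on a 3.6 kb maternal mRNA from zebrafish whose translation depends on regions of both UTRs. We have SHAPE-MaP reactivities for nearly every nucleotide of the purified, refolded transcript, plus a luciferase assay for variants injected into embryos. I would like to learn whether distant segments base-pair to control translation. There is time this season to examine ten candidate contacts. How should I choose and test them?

Draw your candidates from two folds, because your reactivities reflect the conformation that dominates without embryo proteins. SHAPE adds a pairing energy of m × ln(reactivity + 1) + b. With m = 2.6 and b = −0.8 kcal/mol, reactivities above about 0.36 are penalized. A contact that forms briefly or needs a protein can therefore vanish, and suboptimal sampling or small parameter changes may not bring it back.

1. Fold the whole transcript once with SHAPE and once with thermodynamics alone. Allow any pairing distance, force only independently verified structures, and sample suboptimal structures in both runs.

2. Pool the long-range helices and label them shared, SHAPE-only or thermodynamics-only. Expect substantial disagreement.

3. Give these classes about four, three and three tests. Rank by pairing probability within each, since averaging the runs buries helices unique to one.

4. Do not demote a thermodynamics-only helix for having a reactive strand or a local partner. Functional partners can sit in hairpin loops or competing helices, and reprobing the same preparation cannot exclude them.

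5. Consider complementary segments that the SHAPE model brings close without pairing them. Count the base pairs crossed between them. A few tens, for segments a kilobase apart, is a hint of unproven value.

6. For each candidate, mutate each strand separately, then combine the mutations to restore pairing. Express activities as fractions of wild type. Independent defects predict a double mutant equal to the product of the singles. Activity clearly above that product and both singles supports pairing, even with partial rescue. Retest weak effects under limiting or competitive conditions.

The evidence for this approach is thin, the split is untested and the false-positive rate is unknown, so rely on your rescue results. Absence from both folds does not exclude a contact, particularly since standard folding omits pseudoknots.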